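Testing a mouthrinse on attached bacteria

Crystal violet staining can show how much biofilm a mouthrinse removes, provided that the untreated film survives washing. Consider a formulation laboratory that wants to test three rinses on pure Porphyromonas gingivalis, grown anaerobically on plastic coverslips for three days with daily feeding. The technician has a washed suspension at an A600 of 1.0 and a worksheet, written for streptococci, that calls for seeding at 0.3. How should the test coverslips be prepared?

Seed at an A600 of 0.01, here 0.3 mL of suspension in 30 mL total, using pre-reduced medium. This establishes well despite daily feeding. Although 0.3 suits Streptococcus sanguinis in defined medium, a heavy inoculum can reduce or prevent P. gingivalis biofilm formation, leaving the mouthrinse nothing to remove. If wells turn turbid but untreated coverslips stay bare, try fewer cells before more. The evidence for this trend is thin, so first compare densities from 0.003 to 0.3 and choose by stain retained after rinsing, subtracting a medium-only coverslip.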